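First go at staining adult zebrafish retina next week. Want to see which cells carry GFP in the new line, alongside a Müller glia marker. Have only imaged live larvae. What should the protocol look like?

I'd use cryosections stained with chicken anti-GFP and mouse anti-glutamine synthetase (GS), which outlines whole Müller cells. Zrf-1 (Gfap) is an alternative if you mainly want their processes.

Enucleate, open the cornea, remove the lens and fix in 4% PFA overnight at 4°C. Wash in PBS, sink in 30% sucrose overnight, freeze in OCT and cut 12 to 16 µm sections near the optic nerve onto charged slides. Dry for an hour or two so they stay attached.

Rehydrate and block for an hour in PBS with 5% goat serum and 0.3% Triton. Apply both primaries at about 1:500 in block overnight at 4°C. Wash three times for ten minutes, then add anti-chicken 488 and anti-mouse 647 at 1:500 with DAPI for two hours at room temperature. Wash, mount in antifade and take confocal stacks, scoring overlap in single planes around cell bodies in the inner nuclear layer.

Adult photoreceptors autofluoresce strongly, so include a GFP-negative sibling as well as a no-primary slide. Pigment can also hide the outer retina, and dark-adapting fish for a couple of hours before collection helps retract it. If GS is weak, try 20 minutes in citrate pH 6 at 95°C, which quenches native GFP but usually leaves it stainable. Save flat mounts for mapping expression across the retina.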